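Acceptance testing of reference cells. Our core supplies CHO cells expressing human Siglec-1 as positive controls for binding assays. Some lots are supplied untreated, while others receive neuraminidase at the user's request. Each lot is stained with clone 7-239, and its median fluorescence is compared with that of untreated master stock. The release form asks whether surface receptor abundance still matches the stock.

Use clone 7D2 to judge abundance across these lots.

1. Stain lot and stock with 7D2 and compare background-subtracted medians. Although it blocks ligand binding as 7-239 does, desialylation changes its signal little.
2. Keep 7-239 in separate tubes, because probes can interfere.
3. Do not reject a treated lot for brighter 7-239 staining alone. Cell-surface sialic acids mask Siglec-1 even from this nanomolar antibody, so removing them can raise staining without adding receptor.
4. Validate both clones first on one CHO culture split between enzyme and buffer, because the evidence comes from a single, different line.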